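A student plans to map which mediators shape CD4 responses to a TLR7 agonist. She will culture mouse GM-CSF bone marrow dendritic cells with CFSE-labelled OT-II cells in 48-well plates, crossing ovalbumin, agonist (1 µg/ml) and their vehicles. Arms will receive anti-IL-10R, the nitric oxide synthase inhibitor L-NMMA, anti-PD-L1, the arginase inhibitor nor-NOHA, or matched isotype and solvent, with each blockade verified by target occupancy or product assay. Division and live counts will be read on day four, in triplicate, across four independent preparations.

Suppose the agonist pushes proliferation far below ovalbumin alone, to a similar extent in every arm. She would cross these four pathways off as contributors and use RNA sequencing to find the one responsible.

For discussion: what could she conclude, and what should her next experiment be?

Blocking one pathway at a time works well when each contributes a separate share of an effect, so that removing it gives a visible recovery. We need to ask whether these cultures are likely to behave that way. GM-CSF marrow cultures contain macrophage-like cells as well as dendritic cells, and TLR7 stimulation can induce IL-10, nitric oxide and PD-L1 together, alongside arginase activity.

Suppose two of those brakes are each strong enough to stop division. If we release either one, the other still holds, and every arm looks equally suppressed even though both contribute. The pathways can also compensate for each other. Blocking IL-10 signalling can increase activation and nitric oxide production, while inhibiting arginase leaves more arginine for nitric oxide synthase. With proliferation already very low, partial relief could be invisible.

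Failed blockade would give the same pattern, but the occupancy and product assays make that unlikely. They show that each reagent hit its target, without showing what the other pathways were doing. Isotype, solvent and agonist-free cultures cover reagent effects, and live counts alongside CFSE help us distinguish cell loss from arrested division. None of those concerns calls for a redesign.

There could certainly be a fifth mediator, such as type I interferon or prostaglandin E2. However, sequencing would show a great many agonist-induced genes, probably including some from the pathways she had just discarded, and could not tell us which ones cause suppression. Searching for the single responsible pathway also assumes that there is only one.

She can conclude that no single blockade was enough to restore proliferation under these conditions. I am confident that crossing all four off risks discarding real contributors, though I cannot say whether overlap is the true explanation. Would any of her controls notice if the second brake were that fifth mediator? Low nitrite would confirm that L-NMMA worked, and isotypes and solvents would exclude reagent effects, but prostaglandin synthesis remains unblocked and unmeasured in every well. Even pooling her four blockers would leave it running.

Logic cannot tell us which pair matters. A small amount of experimental data from GM-CSF dendritic cell co-cultures suggests an answer: a TLR7 agonist left in at this dose suppresses through both prostaglandin E2 and nitric oxide. Removing nitric oxide alone does very little, whereas removing both restores much more proliferation than removing either.

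She should therefore keep nitric oxide as a candidate and postpone sequencing. Her next plates should receive 10 µM indomethacin, 40 µM L-NMMA, both or solvent at setup, with and without agonist. If day-four proliferation, relative to each arm's ovalbumin-only wells, recovers far better with both drugs, we have evidence of joint suppression.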